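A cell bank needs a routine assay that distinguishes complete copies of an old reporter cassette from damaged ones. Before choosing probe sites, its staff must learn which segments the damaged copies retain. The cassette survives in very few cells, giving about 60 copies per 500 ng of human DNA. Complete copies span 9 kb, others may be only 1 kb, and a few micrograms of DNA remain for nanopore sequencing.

Probe placement requires sequences of every length. Compounding guessed PCR efficiencies predicts that short copies will take over, but this is too pessimistic for short, purified rounds, and size fractionation wastes scarce template. Pre-amplify for six cycles and add unique molecular identifiers in two, cleaning after each step. Then run four ten-cycle long-range rounds with ten-minute extensions. Between rounds, clean with 1.0× beads and transfer one third into fresh mix. Expect bands up to full length. Evidence is limited, so check lengths against limiting-dilution PCR before choosing probes.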